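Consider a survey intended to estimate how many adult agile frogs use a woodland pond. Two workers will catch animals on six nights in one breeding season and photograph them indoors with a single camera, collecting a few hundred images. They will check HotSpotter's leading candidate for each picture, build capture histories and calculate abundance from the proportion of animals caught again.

Photograph every frog restrained underwater. One worker holds it by the ankles, back upwards, and dips it into shallow, clean water above a plain surface, gently straightening the hind legs into a repeatable pose while the other shoots. The true match then leads the list almost without exception. Dry restraint misses that position for about 5–20% of recaptures, and free swimming for about 20%. Each overlooked recapture enters the records as a new animal, inflating the population estimate. Use submerged restraint on all six nights.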